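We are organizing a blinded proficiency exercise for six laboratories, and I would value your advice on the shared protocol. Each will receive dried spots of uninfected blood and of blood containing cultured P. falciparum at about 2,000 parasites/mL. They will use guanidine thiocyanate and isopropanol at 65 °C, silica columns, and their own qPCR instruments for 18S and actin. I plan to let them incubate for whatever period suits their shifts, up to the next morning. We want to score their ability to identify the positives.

Fix the incubation at one hour for everyone. Overnight lysis under these conditions takes sparse parasite DNA below detection while raising the actin signal. A competent laboratory could therefore return wrong answers with apparently excellent controls, and your scores would partly measure shift patterns.

Specify 3 M guanidine thiocyanate, exactly 16.7% isopropanol by volume, and purification as soon as the hour at 65 °C ends. Spots should remain dry until staff can finish. Supply a labeled low-density positive and a blank for each batch, and have participants record incubation times.

Is that sure to work? One hour does avoid the overnight loss in laboratory-made spots like yours, even though the cause has not been identified. It cannot guarantee detection at every site. The evidence covers one cultured strain, and a poor buffer or PCR can still fail. For example, 10% isopropanol greatly reduces parasite signal while actin hardly moves.

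Try your panel with the one-hour protocol before shipping it, and require a repeat of any batch whose labeled positive fails before you score its negatives.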